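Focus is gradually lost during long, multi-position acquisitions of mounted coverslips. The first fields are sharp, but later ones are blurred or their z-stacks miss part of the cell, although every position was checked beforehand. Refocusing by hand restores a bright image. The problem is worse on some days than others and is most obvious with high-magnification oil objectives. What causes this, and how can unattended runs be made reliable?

This is axial drift, most likely from temperature changes after you save the positions. A high-NA objective has under a micron of focal depth, and recovery on refocusing rules out bleaching.

1. Thermal drift best explains the variation between days. Warm up the system for one to two hours, let refrigerated slides equilibrate for at least 30 minutes, and shield the stage from air conditioning.

2. The sample may be settling. Cure hard-setting mountant for at least 24 hours, or remove excess liquid mountant and seal the edges. Clamp the slide firmly.

3. Oil can drag on the coverslip or thin out during travel. Spread it over the route beforehand, slow the stage and keep moves short.

To distinguish these, image one field for 30 minutes, then tour your positions and return. Stationary drift suggests temperature or settling, while a jump after travel suggests the holder or oil. If an old, cured slide also drifts, suspect the microscope or room.

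For unattended runs, use hardware focus lock with an offset for each position. Test it first, because mountants that match the refractive index of glass may give too little reflection. The fallback is software autofocus on DAPI at every field. Add 2 to 3 µm to both ends of each stack, and recheck the first position just before starting.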